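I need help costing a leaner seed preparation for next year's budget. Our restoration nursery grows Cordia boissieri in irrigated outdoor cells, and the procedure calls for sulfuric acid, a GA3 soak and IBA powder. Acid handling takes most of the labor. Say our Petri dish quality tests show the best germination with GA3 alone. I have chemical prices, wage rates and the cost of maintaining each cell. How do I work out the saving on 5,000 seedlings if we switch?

Base the budget on emergence in your cells, because the switch could cost you most of the crop. GA3 alone tops dish tests in this species, but outdoors you should expect around 10% emergence, against around 50% with all three steps. Your order would take about 50,000 cells instead of 10,000.

For each option, calculate:

Cost per seedling = (seed + treatment + container + care costs per seed sown) ÷ fraction emerging outdoors.

Multiply the difference between options by 5,000. At those rates, GA3 alone pays only if it cuts the entire cost per sown cell by more than four fifths.

To look for a real saving, take the lot you will sow and start untreated, GA3-only, acid-plus-GA3 and fully treated groups together in dishes and production cells. Use about 70 seeds each and count for two months or more. Acid plus GA3 has yet to be tried in soil, and if it keeps up with the full procedure there, you can stop buying IBA. If GA3 alone keeps up, cut the acid as well. Meanwhile, budget for all three steps.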